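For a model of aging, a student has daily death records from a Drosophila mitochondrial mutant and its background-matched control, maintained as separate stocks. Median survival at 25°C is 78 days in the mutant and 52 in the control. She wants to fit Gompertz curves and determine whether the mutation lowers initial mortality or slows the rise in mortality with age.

The fitted parameters describe the mutation only if nothing else separates the stocks, so begin with what sets each median.

1. Let the healthy control live L days and the mutant gL days, where g is the true genetic effect.
2. Each stock also inherits microbes from soiled food. Nora virus is a frequent, usually invisible passenger. If infection removes a fraction f of control lifespan and m of mutant lifespan, the observed ratio is R = g(1−m)/(1−f).
3. With a neutral mutation and only the control infected, the apparent gain is R−1 = f/(1−f). Losing a quarter gives 33%, and losing a third gives 50%, exactly her result. False gains of 30–60% are plausible, although the evidence on size is limited and correlational.
4. Neither matching backgrounds nor adding cohorts removes f. Even shared infection need not cancel, because its cost appears to depend on genotype.
5. Healthy wild types can reach 70–90 days, depending on diet, sex, and background. Thus L = 78 with g = 1 is entirely credible.

To isolate g, she must bring f and m to zero experimentally, allowing two generations or more.

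6. Detect infection in every stock by RT-qPCR, including a positive control and a host reference gene. Use flies at least three weeks old, because Nora titres are often low in routine stocks.
7. Break transmission by soaking embryos in 3% bleach for three minutes and rinsing twice in distilled water, one minute each. Treat both lines alike. Agents inside the egg, such as sigma virus, will remain.
8. Recolonize from fresh food. Untested feces, even the control's, could restore both loss terms.
9. Retest descendants, handle them separately, and test each cohort in old age, since clean stocks get reinfected.
10. Repeat at least three independent cohorts alongside a second wild type, and compare medians by ANOVA with multiple-comparison correction.

If R falls to about 1, the old curves are no evidence of a longevity gene. If it stays higher, she should fit the new records and confirm the effect by rescue or an independent allele.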